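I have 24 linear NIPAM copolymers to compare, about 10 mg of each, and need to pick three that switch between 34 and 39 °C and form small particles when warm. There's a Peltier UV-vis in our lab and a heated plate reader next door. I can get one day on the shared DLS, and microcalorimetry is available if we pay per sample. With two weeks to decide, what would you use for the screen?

I'd screen cloud points on the plate reader, provided it reaches about 45 °C, and save the DLS for the finalists.

- Dissolve 2 mg of each overnight in the fridge at 1 mg/mL in your intended buffer, since salt shifts the transition.
- Read sealed 100 µL triplicates at 500 nm from 28 to 45 °C in 1 °C steps with five-minute holds. Check a spare well with a thermocouple.
- Confirm the best eight by UV-vis at 0.5 °C/min. Include faint responders, because the smallest particles may barely cloud.
- Take six to the DLS. Measure at 25 °C, then jump separate aliquots straight to 37 and 42 °C, heating every polymer identically, since slow warming usually gives larger particles. Read promptly and again after 15 minutes, as salt can keep them aggregating. Choose on size, PDI, stability and reversibility.

If the plate heats unevenly, run everything on the UV-vis over about a week. Pay for calorimetry only if a promising sample remains ambiguous.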